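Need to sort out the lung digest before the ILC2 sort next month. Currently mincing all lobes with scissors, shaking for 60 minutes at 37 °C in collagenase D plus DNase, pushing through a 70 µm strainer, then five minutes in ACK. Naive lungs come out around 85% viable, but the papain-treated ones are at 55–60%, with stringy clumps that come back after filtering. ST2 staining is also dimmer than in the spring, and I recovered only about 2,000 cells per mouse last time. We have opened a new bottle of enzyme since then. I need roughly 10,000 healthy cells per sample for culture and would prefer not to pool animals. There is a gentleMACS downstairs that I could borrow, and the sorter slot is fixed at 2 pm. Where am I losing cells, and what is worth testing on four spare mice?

I suspect the digest, with a harsher enzyme bottle damaging already fragile papain lungs. Dying cells release DNA, which forms strings that trap live cells, and excess protease could explain the dim ST2, although activation can also lower it.

Treat all four spares with papain, mince each lung and split it four ways: your current protocol, 30 minutes with the new bottle, 30 with another lot (or Liberase TM, about 50 µg/mL), and 30 with the new bottle plus gentleMACS. Start from 1 mg/mL collagenase and 0.1 mg/mL fresh DNase I, with calcium and magnesium present. In the three short arms, cut ACK to one minute and finish in cold buffer with 2% serum and 2 mM EDTA, added only after digestion because it inhibits both enzymes.

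Compare absolute live ILC2 numbers using counting beads, gating CD45+ lineage-negative CD90+ CD127+ CD25+ cells so you can judge ST2 independently. If ST2 recovers with shorter digestion or different enzyme, you have your cause. If it stays dim throughout, try fresh antibody.

Rehearse the sort too, since good counts beforehand would put the loss there. Harvest around 10 am, use a 100 µm nozzle and collect into medium with 20% serum. If you still fall short, expand each mouse's cells for several days in IL-2 and IL-7 (10 ng/mL each), adding IL-33 only if activation won't confound your readout.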